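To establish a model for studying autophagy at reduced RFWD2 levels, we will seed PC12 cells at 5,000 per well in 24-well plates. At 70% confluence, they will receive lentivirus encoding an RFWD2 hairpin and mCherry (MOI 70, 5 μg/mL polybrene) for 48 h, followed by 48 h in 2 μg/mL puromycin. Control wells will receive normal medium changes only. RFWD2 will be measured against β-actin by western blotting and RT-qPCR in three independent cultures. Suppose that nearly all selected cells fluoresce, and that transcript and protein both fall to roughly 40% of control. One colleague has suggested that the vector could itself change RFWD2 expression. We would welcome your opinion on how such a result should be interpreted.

The result is best read as a successful partial knockdown, with RFWD2 reduced by about 60% in a population that is almost entirely transduced.

Your colleague is right that untreated wells cannot formally separate the hairpin from the effects of virus, polybrene and selection. To explain this result, however, those treatments would have to lower RFWD2 about 2.5-fold relative to β-actin, in both transcript and protein, across three cultures and four days after infection began. Transduction can shift gene expression, but there is no particular reason to expect such a large, sustained fall in this gene, whereas that is exactly what a hairpin directed against it should produce. The vector might alter the exact percentage, but it is unlikely to account for the reduction.

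You can therefore take these cells forward as a model of reduced RFWD2. When you measure autophagy, which does respond to infection and selection stress, compare them with cells carrying a non-targeting hairpin at the same MOI and selected in the same way.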